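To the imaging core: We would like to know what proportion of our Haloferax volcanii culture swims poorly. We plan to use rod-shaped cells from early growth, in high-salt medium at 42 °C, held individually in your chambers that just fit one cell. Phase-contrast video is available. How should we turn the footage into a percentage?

Reply: You want a property of the individual, but will see only a stretch of its behaviour under restraint. When behaviour comes in bouts, a temporary condition can pass for a permanent one. Confined bacteria go through prolonged slow spells despite being able to move vigorously. Archaea use different swimming machinery, so we can only suspect the same here, but it would make one score per video exaggerate your percentage.

We suggest asking whether each cell stays slow. We would measure intensity standard deviation in sliding windows of roughly five seconds, relative to an empty chamber, with dead cells as a reference. If the values form two levels, individual traces should reveal whether cells visit both. Count as poor swimmers only those that remain low nearly throughout, and list switchers separately. Allow several minutes per field. If the count keeps dropping as we include more footage, quote it as an upper bound.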